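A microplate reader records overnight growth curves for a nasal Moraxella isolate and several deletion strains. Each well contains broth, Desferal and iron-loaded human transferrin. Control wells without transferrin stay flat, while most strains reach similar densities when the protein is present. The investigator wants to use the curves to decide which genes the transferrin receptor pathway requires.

Start with the iron supply at chelator concentration c:

S(c) = M(c) + F(c) + R(c).

M comes from the medium, R comes through the receptor, and F comes from transferrin by other routes, probably after release into solution. Growth increases with S until iron stops being limiting.

Wells without protein report only M. They cannot reveal F, because omitting transferrin removes F and R together. If F alone satisfies demand, a strain with R = 0 produces a normal curve, and an essential pathway gene appears unnecessary.

A receptor-null strain given transferrin reports M + F, which is the required baseline. Therefore, titrate Desferal against that strain and its parent, and retain concentrations where the null stays flat and the parent grows strongly. Include both on every microplate.

Increasing c can also leave cells with less iron to spare, so losing a mere helper may halt growth. Therefore, run candidates at both limits of the retained interval. Residual growth where the null fails suggests an indirect role, to be checked by complementation and double deletion.

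This model predicts no numerical cutoff. Agar values may not transfer, so determine the interval in your broth for each protein.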